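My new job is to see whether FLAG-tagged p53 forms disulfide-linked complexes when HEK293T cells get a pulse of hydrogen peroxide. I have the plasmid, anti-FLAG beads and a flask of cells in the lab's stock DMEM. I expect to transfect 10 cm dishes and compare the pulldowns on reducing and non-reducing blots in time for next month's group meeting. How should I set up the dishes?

Normally I would treat in stock DMEM and raise the dose if nothing showed, but at 4.5 g/L glucose a peroxide bolus gives no clear p53 complexes, however I push dose or time. Cells cultured in low glucose give about as much as they would with diamide.

So I'll move mine into 1 g/L DMEM beforehand, trying overnight and several days because the required adaptation isn't known. Untreated, peroxide and diamide dishes will all share that medium and be harvested at about 15 minutes. The glucose concentration goes on my slide beside the blot.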